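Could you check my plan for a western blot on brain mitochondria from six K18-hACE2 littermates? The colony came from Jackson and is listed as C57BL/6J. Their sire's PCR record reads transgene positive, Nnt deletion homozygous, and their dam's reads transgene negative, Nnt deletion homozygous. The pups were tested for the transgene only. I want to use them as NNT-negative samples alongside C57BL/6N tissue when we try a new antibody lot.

Go ahead with those six. K18-hACE2 mice cause trouble when their Nnt status is inferred from the C57BL/6J label, because the line has mixed founders and can carry the intact gene. Your expectation rests on PCR results for both parents. Each could pass on only the deletion, so every pup is homozygous and needs no individual test. Load equal amounts of mitochondrial protein and include a loading control. Expect full-length NNT in the C57BL/6N lanes and none in the littermates.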